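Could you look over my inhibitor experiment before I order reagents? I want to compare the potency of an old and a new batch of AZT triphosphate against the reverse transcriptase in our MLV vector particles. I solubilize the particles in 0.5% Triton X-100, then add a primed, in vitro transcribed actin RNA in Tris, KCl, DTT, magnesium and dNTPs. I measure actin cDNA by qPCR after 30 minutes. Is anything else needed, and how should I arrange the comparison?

Your reagent list is sufficient. I would add to it if you were using melittin and following the packaged genome inside cores. In that setting, dNTPs and core-stabilizing IP6 give poor yields unless ribonucleotide is also present at millimolar levels, with 6.7 mM ATP or CTP being enough. Your enzyme is solubilized and copies an external actin transcript, so you can leave out both IP6 and ribonucleotides.

First, dilute the lysate until cDNA yield is proportional to input and still rising linearly at 30 minutes. Next, prepare matching threefold dilution series of both inhibitor batches and run them in triplicate with one lysate. Above all, keep dTTP identical throughout, since it competes with AZT triphosphate and shifts the apparent potency.

Include uninhibited and enzyme-free wells. Convert Cq values to copies with a DNA standard, subtract the background and express each yield relative to the uninhibited wells. Finally, fit dose-response curves and compare the IC50 values across independent repeats. A consistently higher IC50 for the old batch indicates lower potency.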